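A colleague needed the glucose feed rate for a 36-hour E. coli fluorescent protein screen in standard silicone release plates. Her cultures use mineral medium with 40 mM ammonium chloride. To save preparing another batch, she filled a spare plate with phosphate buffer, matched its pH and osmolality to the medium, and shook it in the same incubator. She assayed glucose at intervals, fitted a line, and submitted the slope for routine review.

The calibration needs repeating with the nitrogen source present. Her matching controls the osmotic driving force, but misses a separate influence of ammonium. From roughly 20 mM upward, these plates deliver only about half as much detectable glucose, so her slope is likely to be double the appropriate one. Ammonia may convert some sugar inside the silicone into compounds the assay misses, though that explanation remains tentative.

She should fill a fresh plate with the screening medium itself, omitting only the bacteria. Sampling should span all 36 hours, using three previously unsampled wells each time and weighing to account for evaporation. She can then fit m = v × t + m0, where m is glucose mass, v is rate, t is time and m0 is the early burst. Values above about 13 mg should be excluded as saturating.

Switching to ammonium sulfate or nitrate would not help, as they act alike. The high-release formulation does largely escape the effects of ammonium, pH and osmolality, but would need its own rate and intercept measured in her medium.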